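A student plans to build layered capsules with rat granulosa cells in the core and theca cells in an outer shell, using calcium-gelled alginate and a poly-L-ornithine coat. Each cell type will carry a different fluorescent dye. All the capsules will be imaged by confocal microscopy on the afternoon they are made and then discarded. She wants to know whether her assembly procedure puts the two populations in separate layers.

**1. When does the choice of gelling ion become a concern for hormone output from capsules like these?**

It matters during long implantation. Some calcium-gelled, coated capsules in the omentum of ovariectomized rats give declining estradiol from roughly day 40–60, although progesterone holds and most cells survive. Strontium gelling prevents that decline in this design. Not every lab sees a decline, so anyone running such implants should follow estradiol weekly against controls before reformulating.

**2. Which detail decides whether that concern applies to her?**

Her capsules are imaged and discarded on the day they are made. She is measuring where the cells start out, and a hormone change many weeks after implantation cannot affect that. Neither a strontium group nor a hormone time course would help answer her question.

**3. How should she proceed?**

She should collect optical sections through capsules from several batches, use single-dye capsules to check for bleed-through between channels, and count the fraction of each cell type in its intended layer. She should gel them with calcium as planned.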